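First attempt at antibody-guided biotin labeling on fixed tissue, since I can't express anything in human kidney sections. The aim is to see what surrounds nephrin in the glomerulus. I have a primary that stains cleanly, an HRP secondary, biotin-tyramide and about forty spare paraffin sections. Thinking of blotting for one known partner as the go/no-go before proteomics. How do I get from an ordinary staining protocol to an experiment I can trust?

I'd establish specific labeling by imaging, then show you can recover the proteins, then run a small proteomics pilot. One partner is too fragile a go/no-go, because fixation can ruin its blot epitope, while labeling that has spread too far will still recover it.

- Spend about eight sections on titration. Keep your working antigen retrieval, quench peroxidase with 3% hydrogen peroxide for 10 minutes, and block endogenous biotin, which is abundant in tubules. Try two primary dilutions with 2, 5 and 10 minutes of tyramide, using the kit buffer or about 0.003% peroxide. Stop with 10 mM sodium ascorbate.
- Image with fluorescent streptavidin, using the remaining two sections for no-primary and matched IgG controls. Choose the mildest condition that clearly follows nephrin along the capillary loops and leaves tubules dark.
- Test recovery with about four sections each for nephrin and IgG. Scrape into 2% SDS with 300 mM Tris at pH 8, heat at 95 °C for an hour to reverse crosslinks, and sonicate. Clarify, dilute to 0.2% SDS, capture on streptavidin beads, and wash with RIPA, 1 M salt and 2 M urea.
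- Blot a portion with streptavidin, adding podocin as your known partner. Proceed if the imaging is clean and the smear clearly exceeds IgG, then digest the rest on the beads after detergent-free washes. Look for enrichment of nephrin, podocin, NEPH1 and ZO-1 over tubular proteins.

Let that pilot set how many sections you need, ideally from three or more donors. Count glomeruli first, since they determine your useful input. If staining is strong but recovery is poor, extend the heating, pool more sections or try lightly fixed frozen tissue.

For the full experiment, add a podocalyxin antibody as a spatial comparison. Tyramide labeling can spread across much of a foot process, so this helps distinguish nephrin's neighborhood from general podocyte proteins. Confirm your best hits by co-staining.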